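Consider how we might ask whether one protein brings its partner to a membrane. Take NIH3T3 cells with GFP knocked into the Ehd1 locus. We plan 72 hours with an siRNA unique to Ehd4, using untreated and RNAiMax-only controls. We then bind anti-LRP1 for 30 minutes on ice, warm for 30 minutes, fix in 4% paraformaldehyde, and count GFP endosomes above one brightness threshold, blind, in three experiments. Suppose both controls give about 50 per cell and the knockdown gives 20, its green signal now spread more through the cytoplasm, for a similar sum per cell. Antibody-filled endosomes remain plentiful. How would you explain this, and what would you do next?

My first thought is that counting spots above a fixed threshold works best for bright, separate objects in cells with comparable amounts of label. It quietly assumes that a lost spot means protein has moved, so I need to check whether these cells meet that assumption.

Could the siRNA have reduced EHD1-GFP itself, through off-target silencing or loss of a stabilising partner? With endogenous expression, many spots may be near the threshold, so that is a fair concern. But losing 60% of them would probably require an appreciable fall in protein, and the summed green signal is similar while the cytoplasmic share has risen. Simple depletion would dim the cell overall. Provided the sum is background-corrected, I find that explanation unlikely.

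The method also assumes that there are still endosomes to label. EHD4 depletion can change endosome size, and merging could lower the count. However, antibody-filled endosomes remain plentiful, and merging alone would concentrate the green signal in fewer objects without spreading it through the cytoplasm. It might contribute, but it does not explain the pattern well.

I would read this as EHD4 helping to recruit or retain EHD1 on endosomes, plausibly through hetero-oligomerisation. The remaining 20 spots could reflect residual EHD4 or other recruitment routes, and the 60% fall in count need not equal a 60% fall in bound protein. Next I would confirm EHD4 depletion and intact EHD1-GFP by immunoblot, then repeat with a non-targeting siRNA and an siRNA-resistant EHD4 rescue, since the present controls do not test sequence specificity. I would measure GFP on endosomes outlined by the antibody channel, relative to cytoplasm, to remove the dependence on a green threshold. Finally, I would compare rescue by wild-type EHD4 with rescue by a mutant defective in EHD1 binding, to ask whether their association is what brings EHD1 to the membrane.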